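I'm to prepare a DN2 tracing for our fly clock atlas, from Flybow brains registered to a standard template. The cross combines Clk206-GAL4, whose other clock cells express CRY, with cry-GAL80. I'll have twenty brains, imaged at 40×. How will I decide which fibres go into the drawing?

This cross treats an indirect block as complete, although a small remainder can give a large signal. Deleting a bacterial sugar-supply enzyme barely reduces the potassium leak caused by sugar-dependent colicin N, possibly because some receptor remains. For me, leftover GAL4 would paint neighbouring fibres and enlarge the drawing.

Whole groups can express cry and still escape cry-GAL80. With Clk206, s-LNvs and DN1as do, and Flybow can't be counted on to isolate a DN2. I'll delete no parental type until counterstaining shows it unlabelled. After identifying somata by position and PER, I'll set aside the PDF-positive s-LNv tract and the DN1a branches near the calyx and lateral horn. The separable remainder goes in provisionally, until cleaner drivers confirm it, particularly where the fibres end.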